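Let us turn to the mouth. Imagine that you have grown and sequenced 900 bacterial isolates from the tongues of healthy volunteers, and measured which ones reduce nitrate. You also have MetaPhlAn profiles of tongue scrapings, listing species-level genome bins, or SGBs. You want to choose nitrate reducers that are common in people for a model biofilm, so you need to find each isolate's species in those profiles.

Those profiles arise when DNA is broken into reads and the software matches them to selected marker genes. Your instinct will be to name isolates by their nearest whole-genome reference. But markers can point elsewhere, for a whole bin at once, even with the same database. You might reject a common organism because you read the wrong row.

So ask the profiler. Assign provisional bins with FastANI, then pick a few random genomes from every bin, including the convincing ones, plus every genome that missed your cutoffs. The working values of 94% identity and 30% aligned fraction come from gut bacteria, so check how well the labels agree for yours.

Simulate each genome's reads at tenfold coverage and your scrapings' read length. Run them through the identical version, database and settings. If a bin consistently comes back under another name, adopt that name throughout. If answers vary, test all its members and decide individually. Give the cutoff failures their profiler names too. And if the software cannot see an isolate in its own reads, you do not know how common it is.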